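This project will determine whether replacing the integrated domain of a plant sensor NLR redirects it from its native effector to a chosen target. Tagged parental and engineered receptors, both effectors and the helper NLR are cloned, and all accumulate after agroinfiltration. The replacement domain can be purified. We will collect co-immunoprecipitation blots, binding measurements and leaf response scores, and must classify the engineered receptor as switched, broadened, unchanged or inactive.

We will classify the receptor by activation and include a domain-deleted version in every co-IP, beginning with the first. The native effector may remain associated with regions shared by both receptors, so classification by bands could mislabel a true switch as broadening.

The work will proceed as follows.

1. We will construct the deletion by connecting the domains that border the integrated domain.
2. Preliminary input blots will set inoculum densities. An abundant effector may need roughly tenfold less Agrobacterium, such as an OD600 of 0.06 in place of 0.6. The deletion remains necessary after this adjustment.
3. Parental, engineered and deleted receptors will serve as baits for both effectors in parallel.
4. A stable protein with confirmed lack of binding in vitro will control the target interaction. Interface mutants will qualify only after testing, as extensive interfaces can tolerate multiple changes.
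5. Calorimetry or analytical gel filtration will assess each effector's binding to the purified replacement domain.
6. Separate infiltrations will measure cell death with the helper, against effector-free and helper-free controls. Autoactivity will prompt a trial of another helper allele before classification.

The receptor will be called switched if only the target activates it, broadened if both effectors do, unchanged if only the native effector does, and inactive if neither does while the parent responds normally.

Blots will then be interpreted for each effector individually. A native-effector band that persists after deletion, with no domain binding or response, will be recorded as unproductive association outside the domain and will not alter the classification. A target band acquired with the replacement, together with binding and death, will support engineered recognition.

We will not presume that residual association occurs, since the evidence is qualitative and covers few receptors. If our deletion reveals it, we will not claim a direct contact or a particular site, or exclude a weak contribution from the replacement domain.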